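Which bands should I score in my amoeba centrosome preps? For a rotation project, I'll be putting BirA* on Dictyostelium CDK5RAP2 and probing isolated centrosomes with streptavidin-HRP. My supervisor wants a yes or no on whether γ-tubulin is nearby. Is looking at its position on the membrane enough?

That could give you a false no. In these preps γ-tubulin labels weakly despite being next to CDK5RAP2. Build a γ-tubulin-BirA* strain too, because that direction labels CDK5RAP2 strongly. The fusion's own band stays faint, so don't throw out your clones over it.

Check for centrosomal localization, then load both strains next to a BirA*-only control. Use streptavidin for the label and antibodies to find the two proteins. If the properly placed γ-tubulin fusion gives a CDK5RAP2 band above control and distinct from its own, tell your supervisor yes.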